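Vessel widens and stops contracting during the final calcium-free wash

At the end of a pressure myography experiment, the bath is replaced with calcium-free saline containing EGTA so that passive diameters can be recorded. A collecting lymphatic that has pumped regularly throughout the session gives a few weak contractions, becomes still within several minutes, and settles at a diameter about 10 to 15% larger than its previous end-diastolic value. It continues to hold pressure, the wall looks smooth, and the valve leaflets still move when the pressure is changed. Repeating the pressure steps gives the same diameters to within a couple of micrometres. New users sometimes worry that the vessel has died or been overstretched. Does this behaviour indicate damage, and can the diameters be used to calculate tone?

No, this is the normal response of a healthy lymphatic, and the diameters are the ones needed to calculate tone. Removing calcium stops the contractions and releases the resting tone that persists between them, so widening by 10 to 15% is expected. Holding pressure, mobile valve leaflets and repeatable diameters all support an intact, fully relaxed vessel.

Calculate percentage tone as 100 × (passive diameter minus end-diastolic diameter) / passive diameter, using values from the same pressure and the same site on the vessel. For example, an end-diastolic diameter of 100 µm and a passive diameter of 112 µm give 10.7% tone. The widening described corresponds to about 9 to 13%.

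Record the passive values at 37°C once the diameter has plateaued, usually allowing 20 to 30 minutes in calcium-free saline, and include every pressure used in the active protocol.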